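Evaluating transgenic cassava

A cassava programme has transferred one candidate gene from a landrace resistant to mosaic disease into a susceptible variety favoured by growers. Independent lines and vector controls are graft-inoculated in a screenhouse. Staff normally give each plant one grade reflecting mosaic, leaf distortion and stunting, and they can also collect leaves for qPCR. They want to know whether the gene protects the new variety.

Grade mosaic, distortion and stunting separately, and never merge the grades. A lone gene may provide only part of the landrace's protection, reducing virus tenfold while leaving one symptom intact. That symptom dominates an overall grade, so demanding landrace-like health can reject a useful gene.

Score about ten plants per line blind, against mock-grafted plants of the same line, from 1 (absent) to 5 (severe throughout). Repeat as disease develops in the controls. For each symptom, compare lines with vector controls by Mann–Whitney tests, correcting for multiple comparisons. Measure viral DNA in young leaves and calculate:

Fold reduction = control load / line load.

Resistance is established when independent lines reproducibly show less virus and improvement in at least one symptom. Symptoms that persist indicate incomplete protection, whereas improvement at unchanged load suggests tolerance. Verify splicing and protein accumulation before accepting a negative.

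Evidence for this separation of symptoms comes from one Arabidopsis system. Check which symptom, if any, follows load in cassava, and specify it before the confirming experiment.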